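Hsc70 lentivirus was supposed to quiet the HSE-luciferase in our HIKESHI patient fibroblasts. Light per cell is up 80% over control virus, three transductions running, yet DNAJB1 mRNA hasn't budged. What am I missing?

Probably a nuclear localization signal (NLS). Hikeshi imports Hsc70 into the nucleus, and overexpression doesn't make up for its loss. Your extra protein likely stays cytoplasmic, away from nuclear HSF1 but alongside firefly, an Hsp70 client. Stabilising that enzyme would give more light with no change in HSF1 activity, which fits your flat DNAJB1.

Stain for its location, then compare your virus with SV40 NLS-Hsc70, which bypasses Hikeshi through importin-α/β, and wild-type HIKESHI rescue, both at rest and during recovery from heat shock. Look for light and transcripts to fall together.

Stabilisation is plausible but unproven, so test your Hsc70 and control viruses on a constitutive firefly reporter, and measure luciferase and HSPA1A mRNA in your HSE cells. More constitutive light with flat transcripts points to the enzyme, so switch to qPCR as your readout. If only luciferase mRNA rises, suspect the reporter cassette and check an HSE mutant.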